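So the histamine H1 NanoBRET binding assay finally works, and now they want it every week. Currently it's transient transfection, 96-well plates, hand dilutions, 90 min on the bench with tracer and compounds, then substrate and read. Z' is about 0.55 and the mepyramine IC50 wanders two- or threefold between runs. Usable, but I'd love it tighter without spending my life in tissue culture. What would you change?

Switch to a large frozen batch of assay-ready cells. That removes weekly transfection as a variable, along with most of the tissue culture. In order of priority, I'd do the following.

1. Transfect in bulk, harvest at 24 hours and freeze single-use vials, allowing about 3 million cells per plate. Thaw and seed 20,000–30,000 per well the day before, comparing once against fresh cells. Keep expression low, because excess receptor depletes potent ligands.

2. Make the dilutions once. Hand dilution is my top suspect for the wandering IC50, so prepare the mepyramine series in DMSO and freeze sealed, single-use copies. For new compounds, use an electronic multichannel, change tips between steps and keep final DMSO constant.

3. Aliquot one lot of tracer and use it at one to two times Kd, since errors in its concentration shift every IC50. Low-binding plastic and 0.1% BSA reduce losses. Measure Kd for each cell batch and report Ki.

4. Replace the bench with an incubator at a fixed temperature, such as 25 °C, using HEPES buffer and sealed plates. Compare 90, 150 and 240 minutes once and take the earliest time at which IC50s settle. Include a slow antihistamine such as desloratadine, because mepyramine can equilibrate well before your test compounds do.

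5. Standardise the read with freshly diluted substrate, a fixed five-minute wait, and at least six total and six nonspecific wells per plate.

Chart mepyramine pIC50 every run, aiming for about 0.2 log units either side of the mean. If all compounds drift together, look at tracer, cells or temperature. If mepyramine moves alone, suspect its stock or dilution.

A stable pool is worth making if this will run beyond six months, and you can freeze that in the same way. I'd stay in 96 wells unless throughput forces a change, as your Z' is already adequate.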